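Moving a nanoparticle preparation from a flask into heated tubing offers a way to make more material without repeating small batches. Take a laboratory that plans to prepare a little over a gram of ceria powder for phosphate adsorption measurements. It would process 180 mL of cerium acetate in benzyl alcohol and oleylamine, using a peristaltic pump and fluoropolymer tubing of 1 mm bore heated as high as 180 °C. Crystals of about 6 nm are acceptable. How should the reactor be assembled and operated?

Most workers would begin by pumping the flask mixture straight through the coil. With this ceria feed, doing so clogs the tubing. They might then consider dividing the stream into droplets with a second liquid, yet rule out water because the coil is far above 100 °C. That discards a working solution, since co-fed water keeps this reactor clear even as it boils. Pressure from steam between the droplets is one possible explanation, although dividing the stream may suffice.

1. Dry cerium(III) acetate hydrate for 10 minutes at 130 °C. Stir 8.4 mmol with 126 mL of benzyl alcohol and 54 mL of oleylamine at room temperature.
2. Lay out the tubing so that the first 3 m is held at 120 °C, the next 3 m at 180 °C and the last 3 m at room temperature.
3. Place the apparatus in a fume hood. Secure the outlet in a vented receiver behind a shield, since boiling makes the discharge uneven.
4. Connect an unheated T-fitting to the inlet. Pump precursor into one arm at 2 mL/min and water into the other at 1.5 mL/min. Allow the water to boil throughout the 90-minute run.
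5. Wash the collected particles three times with ethanol and cyclohexane, and dry them under vacuum at room temperature.
6. Weigh the powder and multiply its mass by the fraction remaining after thermogravimetry, which measures weight loss on heating. Water, organics and carbonate make up about a fifth of the powder.

Output is roughly 16 mg of powder per minute, some twenty times the rate of a 10 mL batch. This run should therefore supply about 1.4 g of powder containing a little over 1.1 g of ceria. The particles are single crystals with the same shape as those from a flask, but they measure about 6 nm instead of 3 nm.

The procedure works for feeds up to about 200 mL, and longer runs call for checks on both deposits and product. This laboratory is within that volume and accepts the larger crystals, so it should feed water with the precursor and let it boil.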